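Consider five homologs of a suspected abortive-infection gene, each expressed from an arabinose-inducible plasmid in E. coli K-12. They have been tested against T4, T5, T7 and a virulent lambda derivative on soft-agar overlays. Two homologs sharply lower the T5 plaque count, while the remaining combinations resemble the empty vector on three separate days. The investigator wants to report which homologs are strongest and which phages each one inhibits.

Measure phage replication in broth for all twenty pairs before ranking any homolog or declaring it inactive. The large drops in T5 plaques already demonstrate protection, but unchanged counts are ambiguous. A defense that cuts progeny to a third may allow every plaque to form, although the loss compounds to about eightyfold over four cycles. Further plating cannot correct this bias.

1. Grow defense and empty-vector strains to the same exponential-phase density with identical induction. Verify that expression does not slow growth, which can itself lower yield.
2. Infect at 0.001 to 0.01 phage per cell to allow several cycles. Put the same dose into cell-free medium to measure input.
3. Shake for about three hours, adjusting dose and time for each phage with a pilot. The control should amplify at least a hundredfold and still be rising, since inhibited phage can catch up once it plateaus.
4. Remove the cells and titer all samples on the same permissive, defense-free strain, so that defense cannot act during counting.
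5. Compute R = final titer / input titer and log protection = log10(R control / R defense). Give the mean and uncertainty of at least three biological replicates.

With a well-amplified control, R near or below one means no net replication. A higher R that stays reproducibly below the control means partial defense. A control that barely amplifies makes the test uninformative. Compare homologs mainly within one phage, because cycle times differ and leftover input caps measurable protection.

Tabulate both assays together, reserving "no defense detected" for pairs negative in both. Broth can give stronger, more reproducible effects, but the evidence covers one abortive-infection family in enteric bacteria, so use the table to check your own system. Establishing abortive infection requires a separate test showing that, at about five phages per cell, cells die while releasing few progeny.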